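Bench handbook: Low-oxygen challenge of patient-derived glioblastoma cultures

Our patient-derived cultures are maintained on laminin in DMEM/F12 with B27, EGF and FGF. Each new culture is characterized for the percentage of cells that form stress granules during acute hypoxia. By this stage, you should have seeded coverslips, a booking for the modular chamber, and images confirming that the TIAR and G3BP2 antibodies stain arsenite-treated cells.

1. Rinse into serum-free, pyruvate-free, high-glucose DMEM with glutamine an hour beforehand, because the roughly 0.5 mM pyruvate in DMEM/F12 can block hypoxic granules.
2. Switch normoxic coverslips too, so that any response to the change itself is visible.
3. Include wells with 1 mM pyruvate restored, because suppression is documented in very few lines.
4. Halve the volume to reduce dissolved oxygen, then give one hour below 1% oxygen. This can make most cells respond.
5. Fix on opening the chamber, because granules disappear within 15–30 minutes in air.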